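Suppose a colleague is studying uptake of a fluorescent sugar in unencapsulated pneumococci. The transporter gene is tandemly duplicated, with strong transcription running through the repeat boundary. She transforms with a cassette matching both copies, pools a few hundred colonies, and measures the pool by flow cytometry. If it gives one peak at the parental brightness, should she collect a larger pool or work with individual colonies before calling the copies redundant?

A larger pool could simply repeat one knockout. In such pneumococcal duplications, for reasons still unknown, every transformant can carry the cassette in the first copy and keep its phenotype. A single peak therefore cannot establish redundancy.

She should choose individual colonies, about twelve from separate transformations, and run copy-specific and junction PCRs against the parent. Only single insertions with the junction retained should go on the cytometer. If one knockout never appears, she must test that copy another way or leave it out of her claim.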